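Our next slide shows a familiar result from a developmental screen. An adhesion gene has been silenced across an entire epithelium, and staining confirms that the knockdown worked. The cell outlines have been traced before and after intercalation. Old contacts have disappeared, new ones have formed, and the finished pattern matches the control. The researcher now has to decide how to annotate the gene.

A junction's fate can depend on how its adhesion compares with that of the junctions beside it. Lower adhesion everywhere, and the comparison may come out the same. This slide therefore leaves the gene's role open.

To go further, express the RNAi in small, marked clones. Note which cells are silenced, both within each rearranging cluster and around it. Above all, analyze separately the clusters with knockdown in the parting pair, the joining pair, and the enclosing cells, distinguishing one affected cell from two. Lumping them together can wash out a strong effect.

After controls finish, calculate the fraction of each class that remains unchanged, stalls, or sorts incorrectly. Compare it with unsilenced clusters nearby and with the tissue-wide knockdown. Extra failures in mixed clusters suggest that cells respond to unequal adhesion, although they do not prove that normal development relies on it.

Support for this idea comes from one tissue, so test it in yours. Meanwhile, annotate the gene as normal under uniform knockdown and untested in mosaics.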